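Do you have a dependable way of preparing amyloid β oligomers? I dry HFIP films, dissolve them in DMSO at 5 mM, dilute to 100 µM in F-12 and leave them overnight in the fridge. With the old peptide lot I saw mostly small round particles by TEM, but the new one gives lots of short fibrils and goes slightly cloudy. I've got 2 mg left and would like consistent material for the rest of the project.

Your method is the standard one, so my best bet is that the new lot contains aggregates that survive HFIP and seed fibrils. Assuming this is Aβ42, I'd disaggregate it more thoroughly and test about 0.2 mg before committing the rest.

- Dissolve the peptide at 1 mM in HFIP in a fume hood, leave it capped for one to two hours and bath sonicate for five minutes. Dry it as 45 µg aliquots, finish under vacuum and store desiccated at −80°C.
- Warm a tube before opening, add 2 µL of fresh anhydrous DMSO, wet the whole film and bath sonicate for ten minutes. Damp DMSO lets aggregation start early.
- Add 98 µL of ice-cold, phenol red-free F-12, vortex briefly and leave undisturbed at 4°C for 24 hours.
- Spin at 14,000 g for ten minutes at 4°C and use the supernatant that day. This removes large aggregates, although short fibrils can remain.

The next likeliest cause is a difference in net peptide content or counterion, so compare the certificates. More peptide per milligram raises your true concentration, and residual acid can push the pH towards Aβ's isoelectric point, near 5.5, where it precipitates. Spot a little of the final mixture on pH paper, and buffer with 10 mM HEPES at pH 7.4 if it is low.

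In the pilot, compare 50 and 100 µM at 6 and 24 hours by TEM. Immediate cloudiness suggests poor dissolution or low pH, while fibrils that develop later suggest seeds or excessive concentration.

If fibrils persist, dissolve a film in 10 to 50 mM NaOH, isolate monomer on Superdex 75 and assemble oligomers from that, allowing for substantial losses. I'd also ask the supplier for a replacement or any remaining old lot.

Once it works, make all the remaining films in one session. Store films rather than finished oligomers, and measure each supernatant against a matched vehicle blank so you dose by recovered peptide.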